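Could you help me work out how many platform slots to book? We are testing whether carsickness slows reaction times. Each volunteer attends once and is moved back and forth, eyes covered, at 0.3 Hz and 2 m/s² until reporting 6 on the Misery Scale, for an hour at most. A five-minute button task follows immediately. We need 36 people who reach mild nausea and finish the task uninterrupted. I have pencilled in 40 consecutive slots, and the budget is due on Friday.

Book about 54 slots, with gaps between them. Your 40 allows for the few who never become nauseous, but assumes that everyone else stays mildly so. Some will go from 6 to retching or vomiting within half a minute, just as your task begins.

1. Treat vomiting as an expected event, since your question requires nausea. Allow roughly 6–25% per session for retching or vomiting, and budget at the top of that range.
2. Calculate bookings as completers needed ÷ [fraction reaching 6 − fraction retching or vomiting]. With about nine in ten reaching 6, that is 36 ÷ (0.92 − 0.25), or about 54.
3. Provide supplies and cleaning time for 54 × 0.25, or about 14 episodes, and state the risk during consent.
4. Ask volunteers to report nausea the instant it starts. A slow climb beforehand is no protection.
5. Record symptoms throughout the task and recovery, and report the losses, since completers may be less susceptible.

The range is uncertain and mainly reflects young, susceptible men. Check it in a pilot, but keep your spare slots even if the first ten runs are uneventful, because that still permits a risk near 30%.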